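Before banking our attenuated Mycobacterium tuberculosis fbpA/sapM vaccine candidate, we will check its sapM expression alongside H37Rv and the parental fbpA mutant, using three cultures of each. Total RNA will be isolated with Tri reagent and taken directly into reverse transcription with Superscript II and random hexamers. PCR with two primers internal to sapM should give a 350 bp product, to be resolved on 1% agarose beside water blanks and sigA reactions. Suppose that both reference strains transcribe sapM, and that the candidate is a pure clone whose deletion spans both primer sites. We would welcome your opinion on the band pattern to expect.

The step to examine is taking Tri reagent RNA directly into reverse transcription. These preparations commonly carry some genomic DNA, and primers internal to a bacterial gene give the same product from DNA as from cDNA. Even a little carryover could produce a visible band in endpoint PCR, and water blanks would not reveal it.

To change your pattern, however, that DNA would have to supply a target in a lane that should be empty. The candidate is a pure clone lacking both primer sites, so neither its DNA nor its RNA can yield the specific product. Both reference strains transcribe sapM, so DNA would only add to bands that should already be there. Carryover limits what those bands prove about transcription, but does not alter which lanes are positive.

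An empty candidate lane could also reflect poor RNA recovery, since mycobacteria are difficult to lyse. A sigA signal comparable to the references makes a failed preparation unlikely, although sigA can also amplify from residual DNA. Here the deletion already accounts for the absence of sapM product.

Expect a 350 bp band from all three H37Rv cultures and all three parental fbpA mutant cultures, and no 350 bp band from any of the three candidate cultures. All nine samples should give the sigA product, and the water blanks should be empty, apart from possible primer dimers near the dye front. A 350 bp band in the candidate would point to cross-contamination or a nonspecific product. If the banking record is to describe the reference bands as evidence of transcription, include DNase treatment and controls without reverse transcriptase, but the expected pattern remains the same.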